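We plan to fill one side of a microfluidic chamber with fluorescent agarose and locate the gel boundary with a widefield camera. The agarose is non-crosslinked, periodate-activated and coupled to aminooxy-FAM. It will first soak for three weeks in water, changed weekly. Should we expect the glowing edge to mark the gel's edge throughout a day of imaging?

A hasty reading could mistake spreading dye for swelling gel. Each pixel records anchored plus mobile fluorescence, and this soak can leave substantial unbound FAM. Only the anchored term must follow the gel.

Bleaching a spot erases both terms locally, but only mobile dye returns, so recovery reveals it. Bleach recast gel under working medium on a confocal microscope, alongside a free-dye control that must recover.

If your spot refills, dissolve the agarose in DMSO, precipitate with acetone, soak overnight in acetone, rinse, dry and retest. Trust the edge once spots stay dark.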